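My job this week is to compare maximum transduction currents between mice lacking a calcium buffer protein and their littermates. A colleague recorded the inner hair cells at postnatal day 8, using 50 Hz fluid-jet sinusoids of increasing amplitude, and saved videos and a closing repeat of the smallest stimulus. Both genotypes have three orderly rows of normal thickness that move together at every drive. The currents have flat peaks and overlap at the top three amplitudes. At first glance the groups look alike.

These traces arise because the jet rocks the bundle back and forth, opening channels as it leans toward the tallest row and closing them as it leans away. Once the swing is sufficient to do both completely, the peaks flatten, and the distance between them is the maximum transduction current.

When would I doubt that reading? Bundles with extra, thickened or crowded rows can move poorly and then split under stronger drive before all their channels are recruited. For those I would hold a safe amplitude and test for missed current with an excitatory step between two bursts. But these cells have three ordinary rows that stay together while the current saturates. The cause of that bias is absent, so the sinusoid records are all I need.

First, I will check that holding potential and solutions match, and apply the same leak and series resistance criteria to every cell, with genotypes hidden.

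Second, I will compare the closing small response with its earlier counterpart and drop sweeps recorded after any lasting loss of current.

Third, I will measure peak-to-peak current in each complete cycle, average within each burst, and plot the result against drive.

Fourth, I will average across the three saturating amplitudes to obtain one maximum per cell. Their overlap means that the choice among them should hardly matter.

Fifth, I will restore the labels and estimate the difference between genotypes with a confidence interval, allowing for cells that came from the same pup. The figure will show individual cells and representative saturated traces, with numbers of cells and animals in the legend.

If the groups still look alike, I will report no detectable change in maximum current at this age, and use the interval to say how large a difference remains possible. I can start on the existing files today.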